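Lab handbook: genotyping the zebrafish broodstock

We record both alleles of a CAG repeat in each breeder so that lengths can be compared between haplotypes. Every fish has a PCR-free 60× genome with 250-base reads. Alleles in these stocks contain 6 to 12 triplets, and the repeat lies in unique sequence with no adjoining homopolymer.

Call this repeat from the existing genomes with HipSTR.

1. Use the standard alignments. Long-read amplicons become necessary when longer alleles and repetitive flanks, such as an Alu, leave few usable spanning reads. This tract is at most 36 bases and anchors uniquely.
2. Apply routine depth and quality filters, because support should be ample. With 20-base anchors, even the longest allele expects (60/2) × (250 − 36 − 40)/250, or about 21 reads.
3. Phase passing calls with nearby SNPs and compare haplotypes, since both alleles should be well sampled.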